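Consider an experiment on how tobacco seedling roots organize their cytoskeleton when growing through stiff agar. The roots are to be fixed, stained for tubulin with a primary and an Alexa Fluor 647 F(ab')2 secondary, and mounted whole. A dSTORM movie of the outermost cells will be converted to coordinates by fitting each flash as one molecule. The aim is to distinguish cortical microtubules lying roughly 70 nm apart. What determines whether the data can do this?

Begin with one flash. Its position has variance

σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²),

where s is the point spread function's standard deviation, a is pixel width, N is the flash's photon count, and b is background noise in photons per pixel.

Because walls restrict TIRF, the beam also excites defocused dye. Below saturation, bound dye grows roughly with secondary concentration c. Photon variances add, so b² ≈ b₀² + kc, where b₀² covers autofluorescence and camera noise and k is a constant. Precision therefore worsens as c rises.

Next, suppose a diffraction-sized area contains M dyes, each on for a fraction f of the time. A flash overlaps another with probability about 1 − exp(−fM). Since f never reaches zero, large M defeats single-emitter fitting.

Both effects explain why the customary 1-10 µg/mL can yield no filaments. Yet gaps appear as c approaches zero. The rule follows: lower c drastically, stopping before continuity fails.

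1. Reduce b₀ by treating fixed, lightly digested roots with 1 mg/mL sodium borohydride for 20 minutes.

2. Make c the only variable by holding the primary near 1 µg/mL. Apply 0.02, 0.04, 0.1 and 0.4 µg/mL secondary for three hours at 37°C, then wash and postfix. This step has the greatest effect.

3. Limit the excited depth by illuminating just below the critical angle. Gather 20,000-30,000 frames at roughly 20 Hz, with two to three frames per flash and fiducial beads for drift.

4. Evaluate σ, including background, and select its minimum among conditions with continuous filaments.

5. Superimpose about 30 isolated, point-like clusters. Their full width at half maximum should match 2.35σ, and a value near 40 nm is adequate for this separation.

The derivation gives the direction but not the optimum. The Arabidopsis starting range of 0.04-0.1 µg/mL has a mixed record between laboratories, so let the series confirm or correct it for tobacco.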